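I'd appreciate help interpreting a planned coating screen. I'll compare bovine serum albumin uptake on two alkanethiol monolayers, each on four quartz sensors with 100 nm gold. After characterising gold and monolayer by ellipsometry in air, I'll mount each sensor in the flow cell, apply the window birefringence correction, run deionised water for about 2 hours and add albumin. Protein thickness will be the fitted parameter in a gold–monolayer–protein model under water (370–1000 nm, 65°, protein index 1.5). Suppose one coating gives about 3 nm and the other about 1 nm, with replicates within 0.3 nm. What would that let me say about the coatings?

I'm wondering what else could be fitted as protein. The 100 nm gold is effectively opaque, so the quartz contributes nothing. Mounting can strain the windows, and immersion can shift the interface from its description in air. But the windows are corrected, alkanethiol monolayers barely swell, and two hours allows settling. I'd expect coating-specific offsets of roughly a few tenths of a nanometre, well short of a reproducible 2 nm gap. Fitting the water baseline before albumin will show any offset to subtract.

Deionised water also leaves charges poorly screened, affecting how negatively charged albumin approaches the surface and packs. That is real adsorption, though the ranking could differ in saline, especially for charged coatings.

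Then there's the fixed index. A hydrated layer may lie below 1.5, but thickness and index trade off in such thin films, largely preserving the inferred mass. Using a refractive increment of about 0.18 mL/g, I get roughly 0.9 mg/m² per fitted nanometre.

I'd conclude that the first coating takes up more albumin under these conditions, roughly three times as much, or about 2.7 against 0.9 mg/m². The difference is firmer than the exact ratio, and the values are equivalent optical thicknesses that don't establish molecular orientation or unfolding.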